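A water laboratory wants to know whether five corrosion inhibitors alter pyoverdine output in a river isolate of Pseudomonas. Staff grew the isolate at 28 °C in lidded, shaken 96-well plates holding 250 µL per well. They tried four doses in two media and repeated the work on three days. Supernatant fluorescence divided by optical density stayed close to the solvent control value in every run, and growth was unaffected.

Every culture grew in a narrow, nearly full well. That matters because oxygen enters through the surface while cells consume it throughout the liquid.

At approximate steady state, supply equals demand: kLa × (C* − C) = qX. Here kLa describes oxygen transfer, C* is oxygen saturation, C is dissolved oxygen, q is uptake per cell and X is cell density. Thus C = C* − qX/kLa, and poor transfer leaves little oxygen. Since pyoverdine production depends partly on oxygenation, controls may already be too restricted to reveal inhibition. Additional days reproduce that restriction.

The remedy is to increase transfer. Grow 10 mL cultures in 100 mL Erlenmeyers at 180 rpm, testing each compound at its highest screened dose. Run otherwise matched plates, with solvent controls and biological triplicates in both formats. At equivalent growth phases, calculate S = (supernatant fluorescence − compound blank) / density, then R = S(treated) / S(control), with confidence intervals.

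If R falls only in flasks, report both results and measure dose responses there. Evidence for this masking is narrow, and mixing or sorption could also explain it, so vary flask fill before blaming oxygen.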